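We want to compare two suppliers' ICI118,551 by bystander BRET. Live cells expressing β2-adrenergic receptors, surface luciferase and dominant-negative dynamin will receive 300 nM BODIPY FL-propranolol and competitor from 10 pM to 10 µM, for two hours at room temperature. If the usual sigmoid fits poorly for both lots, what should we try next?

Most people would widen the dilution series, but yours already spans six orders of magnitude around the expected potency. Consider instead that equal starting conditions needn't leave equal amounts of target once a drug acts on living cells. Degrading the gene activators CBP and p300 can raise production of an introduced protein, possibly hiding its weaker binding to chromosomes.

Your corresponding quantity is surface receptor, which can still increase with endocytosis blocked. At room temperature, dilute ICI118,551 pushes BRET above the tracer-only value, possibly by bringing receptors out. That hump makes both fitted potencies unreliable.

Repeat with the two hours spent on ice, which restores an ordinary curve for this pair. Add substrate and read promptly without washing. Don't delete high points or constrain the top plateau to hide them. Once both curves fall steadily, compare their IC50 values, expecting roughly 10 nM.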